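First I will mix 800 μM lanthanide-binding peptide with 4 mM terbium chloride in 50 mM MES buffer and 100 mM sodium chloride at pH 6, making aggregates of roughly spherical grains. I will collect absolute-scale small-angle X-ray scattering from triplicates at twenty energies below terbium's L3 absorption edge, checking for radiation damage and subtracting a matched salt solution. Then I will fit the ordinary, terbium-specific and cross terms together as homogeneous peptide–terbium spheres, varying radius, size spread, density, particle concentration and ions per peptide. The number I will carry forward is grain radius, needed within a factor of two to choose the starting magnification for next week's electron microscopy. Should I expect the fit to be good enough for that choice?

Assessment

Several of these fitted quantities will trade off against each other. Absolute intensity depends on particle concentration times squared contrast times squared volume, so density, concentration and ions per peptide can compensate for one another, especially if the terbium-specific term is weak. Radius, though, comes mainly from where the curve bends along the scattering-vector axis. Doubling the radius halves that position, which no change in overall scale can imitate.

The salt blank will not match perfectly either. There are five terbium ions per peptide, and binding changes how many remain dissolved. Free ions contribute a nearly flat background, as does fluorescence close to the edge. A small residual could seriously distort the weak resonant term and hence the ion count, but it should barely move a bend in the much stronger ordinary scattering.

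The grains are also unlikely to be entirely homogeneous, since terbium may gather at their surfaces. I can bound that by putting all the contrast in a thin shell. Its radius of gyration equals its radius, whereas a uniform sphere's is 0.77 times its radius. Fitting the wrong model would then overestimate size by about 30%, comfortably inside the tolerance even in that extreme case.

Aggregation and size spread deserve more thought. Clusters add intensity at the smallest angles, and interference between touching grains can shift the shoulder. But neighbouring centres sit about one diameter apart, so that feature remains tied to grain size. Larger grains also dominate, because forward scattering grows as the sixth power of radius. With a 20% spread, ignoring this would inflate the apparent radius by roughly a third, and the fit already allows for spread. I would expect errors of tens of percent from these effects, which would still leave grains easy to see at the chosen magnification.

The fit is very likely to be good enough for picking a starting magnification within a factor of two, so I would proceed as planned.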